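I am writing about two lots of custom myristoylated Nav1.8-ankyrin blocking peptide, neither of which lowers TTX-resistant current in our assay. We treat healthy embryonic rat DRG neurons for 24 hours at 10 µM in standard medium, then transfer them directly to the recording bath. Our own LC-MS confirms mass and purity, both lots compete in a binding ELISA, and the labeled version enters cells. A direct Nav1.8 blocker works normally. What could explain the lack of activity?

My best bet is that resting neurons have little ankyrin-dependent Nav1.8 current to lose. Ankyrin seems mainly to retain the extra channels brought to the surface by cAMP signaling or injury, so both lots may be fine. Your controls establish peptide quality and a working readout, but a direct blocker works without sensitization.

1. The neurons probably need sensitizing. After the 24 hours with peptide, give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C and record immediately. Confirm that current rises in scrambled controls (clearest in total sodium current), or a negative result says little. Adult neurons from nerve-injured rats, recorded within a day, are an alternative.
2. Too little intact peptide may reach the cytosol. Serum binds and degrades myristoylated peptides, and fluorescence can represent endosomes or free label. Dose in serum-free medium, replenish after 8 to 12 hours, and check spent medium by LC-MS.
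3. The effect may reverse in the bath, although that is less likely for channel removal. Keep peptide present and record within 30 minutes.
4. Displacement may occur mainly in axons, or leave channels functional at the surface. Somatic recording would miss either, so examine channel distribution in neurites.

I'd first compare active and scrambled peptide in resting and stimulated sister cultures, all serum-free with peptide in the bath. Allow about 16 cells per stimulated group, since the reduction will be partial. Activity only after sensitization supports the first explanation, while activity in both points to exposure, once you exclude toxicity and direct block. If neither responds, check Nav1.8 and ankyrin association by proximity ligation, and use ankyrin-G knockdown in stimulated cells to test the dependence before buying another lot.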